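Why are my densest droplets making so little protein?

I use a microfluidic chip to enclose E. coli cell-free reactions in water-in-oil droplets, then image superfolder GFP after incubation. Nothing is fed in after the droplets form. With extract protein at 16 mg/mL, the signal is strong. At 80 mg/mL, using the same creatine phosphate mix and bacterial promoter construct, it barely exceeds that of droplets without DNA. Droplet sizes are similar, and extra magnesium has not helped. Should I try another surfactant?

Try more NTPs before changing the surfactant. Each droplet is a tiny batch reaction, and in batch E. coli extract the best NTP concentration climbs as the extract gets more concentrated. A standard mix can leave an 80 mg/mL reaction making a small fraction of the normal yield, which magnesium alone will not usually fix. Twice or three times the NTPs often brings much of it back. Do not screen for this in your dilute droplets, where high NTPs are inhibitory.

First, confirm that 80 mg/mL is the measured protein concentration in the final aqueous phase, without RNA. Remove NTPs from your mix and dose them from their own stock. Count 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP as 1×.

Next, set creatine phosphate to 80 mM, creatine kinase to 0.4 mg/mL and added magnesium to about 14 mM. Make six mixtures, covering 1×, 2× and 3× NTP at each of your two extract concentrations. Your best first bet for the dense droplets is 2×. Push toward 6× only if output is still increasing, and redo the set if you switch energy source.

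Once you have the best dose, fine-tune magnesium around it. Include whatever comes with the extract, and remember that every 1× introduces about 3.3 mM of nucleotide able to bind it.

Be careful with the images, because dense extract is strongly autofluorescent. Incubate some of each mixture in a tube, load it unboiled on SDS-PAGE, and measure the fluorescent band against purified superfolder GFP on that gel. Image the corresponding droplets beside matched controls without DNA.

Finally, repeat on different days and look for the optimum moving upward with extract. The supporting evidence is limited and the mechanism is uncertain, so verify the doses in your droplets. If the tubes recover but the droplets do not, investigate the surfactant. A realistic goal is output near that of your dilute reaction.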